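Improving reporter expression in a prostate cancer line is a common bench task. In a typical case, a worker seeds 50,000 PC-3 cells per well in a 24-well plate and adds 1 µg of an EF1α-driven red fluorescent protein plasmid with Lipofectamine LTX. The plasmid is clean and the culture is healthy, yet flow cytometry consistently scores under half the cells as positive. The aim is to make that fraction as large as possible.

A positive event on the cytometer requires both delivery of DNA and its expression. PC-3 cells accumulate ample plasmid, but they also respond to it with interferon, and these defenses probably restrict expression. Adding DNA can therefore be counterproductive. A tenfold reduction can bring roughly two thirds of cells into the positive gate while lowering interferon transcripts severalfold.

Prepare triplicates containing 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid, with 0.1 µg as the likely working dose. Use 2.75 µL of lipid in every well, without reducing it to preserve the customary ratio. Omit carrier DNA as a precaution, since it may stimulate the same sensors.

Read positive fraction, intensity and viable number at 24 and 48 hours, as they may peak at different doses. Select the least DNA that keeps the positive fraction on its plateau. IFNL1 RT-qPCR, with a lipid-only reference, shows whether the immune response has eased.

The effect has been little tested beyond one reporter and reagent, and improved complex formation remains an alternative explanation. Repeat the series for each new construct.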